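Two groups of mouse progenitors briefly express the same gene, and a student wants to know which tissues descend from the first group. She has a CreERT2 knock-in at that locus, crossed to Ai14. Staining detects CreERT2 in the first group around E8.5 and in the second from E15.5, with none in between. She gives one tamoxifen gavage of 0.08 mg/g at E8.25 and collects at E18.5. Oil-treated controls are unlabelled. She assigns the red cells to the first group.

1. The usual approach is to dose early and attribute the label to the earliest cells. When is that flawed?

It fails when another cohort expresses the driver while drug remains, which means for at least a day. With T-CreERT2, cohorts are hours apart and the later one makes more Cre, so an early dose marks it about three times more thoroughly. One must then watch which tissues lose label as dosing is postponed, or find a driver the later cells lack.

2. Does that concern apply to her embryos?

It does not. Her second group begins making CreERT2 a week after the gavage, well beyond the effective life of this single dose. However strongly those cells express it, they need drug to recombine efficiently, and the oil controls show no background labelling.

3. How should she proceed?

She should map the red cells and report them as descendants of the first group, as planned. She needs no additional driver or dosing series. Because recombination can be incomplete, unlabelled neighbours may share that origin.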